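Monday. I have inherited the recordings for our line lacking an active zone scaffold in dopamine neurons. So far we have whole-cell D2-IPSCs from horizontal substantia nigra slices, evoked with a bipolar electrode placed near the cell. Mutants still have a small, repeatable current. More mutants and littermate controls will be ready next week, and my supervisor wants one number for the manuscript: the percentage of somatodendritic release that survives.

The deletion is selective for dopamine neurons, but the electrode is not. It also fires norepinephrine axons, whose transmitter activates D2 receptors. That spared input is minor in controls but could be about half of my mutant current, so dividing raw amplitudes would overstate survival. Neither sulpiride subtraction nor normalizing to an agonist helps, since both sources share the receptors. I need new recordings with those axons suppressed in both genotypes.

I will use one cell per slice, block AMPA, NMDA, GABA-A and GABA-B receptors, and wait at least five minutes after break-in. Once a minute throughout, I will deliver five pulses at 40 Hz and 250 µA. Three stable peaks, averaged, give B. Next comes the α2 agonist UK14,304, at 1 µM for about eight minutes, and three steady peaks give U. Then I switch to 1 µM idazoxan for about eight minutes and average three more. Recovery toward B separates drug action from rundown.

My number is 100 × mean U(mutant) / mean U(control), averaging within mice first and bootstrapping mice for the interval. The ratio of B values goes beside it.

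For each cell I also want B − U and (B − U)/B, since the contribution may depend on my electrode and region. I expect similar absolute losses and a larger fractional loss in mutants. Equal fractions would suggest rundown or an effect on dopamine neurons. Separately, I will compare currents to 1 and 10 µM dopamine, divided by capacitance, and confirm that tetrodotoxin and sulpiride each abolish the residual.

I must call this UK14,304-resistant D2 transmission, which may not track release linearly. The attribution rests on drugs, suppression may be incomplete, and those axons might release norepinephrine or dopamine. Any remaining current could also reflect lingering scaffold protein.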